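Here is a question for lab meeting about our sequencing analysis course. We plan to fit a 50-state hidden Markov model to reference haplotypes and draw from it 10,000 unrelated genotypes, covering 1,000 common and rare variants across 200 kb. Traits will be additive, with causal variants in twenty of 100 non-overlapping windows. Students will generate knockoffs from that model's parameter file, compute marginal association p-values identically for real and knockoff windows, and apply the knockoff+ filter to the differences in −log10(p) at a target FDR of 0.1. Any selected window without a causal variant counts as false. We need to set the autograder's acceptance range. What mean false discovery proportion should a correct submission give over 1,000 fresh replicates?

The genotypes come from the fitted hidden Markov model, and the knockoffs use that same model's parameters. Fitting only fifty states may smooth away real haplotype structure, especially around rare variants, but here the fit also defines the population. The knockoffs are therefore exact, however imperfectly the model describes the reference.

Packing 100 windows into 200 kb means that null windows will pick up association from causal neighbours. That looks troublesome for marginal p-values, but their knockoffs carry the same correlation with those neighbours. With identical calculations and non-overlapping windows, swapping a null window with its knockoff simply flips its difference, so null signs behave as fair coins. Rare variants may be copied almost unchanged, which costs power without breaking validity. Unrelated individuals and additive traits leave no hidden confounder.

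So the expected false discovery proportion is at most 0.1. However, the extra one in the knockoff+ numerator, which secures that bound, also prevents any selection until at least ten windows qualify. Replicates selecting nothing count as zero and pull the mean down.

If all twenty causal windows rank clearly first, the filter can tolerate one negative statistic and will usually stop before the second. It admits about two null windows on average, giving a mean proportion a little above 0.08. If only ten to fifteen stand out, it usually tolerates no negatives and admits about one null, giving roughly 0.06 or 0.07. Weaker effects could push the mean far lower, and the effect sizes are unspecified. Over 1,000 replicates, the standard error should be around 0.003.

I expect about 0.08 with strong signals, and I would centre the autograder on one instructor run of 1,000 replicates at the actual assignment settings, accepting 0.015 either side and scoring empty selections as zero. I am very sure that the true mean is at most 0.1, but only moderately sure of 0.08, because that figure depends on power.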